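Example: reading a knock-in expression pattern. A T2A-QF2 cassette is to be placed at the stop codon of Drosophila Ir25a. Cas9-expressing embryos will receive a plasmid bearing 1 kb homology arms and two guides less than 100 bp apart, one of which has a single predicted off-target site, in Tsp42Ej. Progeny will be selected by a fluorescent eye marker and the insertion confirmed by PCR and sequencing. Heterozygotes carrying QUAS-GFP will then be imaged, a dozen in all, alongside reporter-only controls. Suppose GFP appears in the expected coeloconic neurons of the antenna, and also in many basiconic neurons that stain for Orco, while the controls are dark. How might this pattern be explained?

Let's sit inside a basiconic neuron. To turn green, we must make QF2, which happens when ribosomes translate our Ir25a message through T2A. QF2 then enters the nucleus and switches on GFP. Dark controls show that the reporter doesn't do this alone, and making Orco doesn't prevent us from also making Ir25a.

Could an off-target cut in Tsp42Ej mislead us? Any cut happened generations ago in the injected embryo. An indel in that tetraspanin gene supplies no QF2, and it would probably be heterozygous here. It would have to redirect Ir25a expression across many neurons, which is very unlikely. A second, expressed cassette insertion is also improbable.

Could we be glowing from earlier expression? GFP can persist for days, so a young adult might retain some pupal signal. QF2 also amplifies weak expression. These effects limit what brightness says about current protein levels, but both still begin with real Ir25a expression.

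The likeliest explanation is that Ir25a is expressed beyond the coeloconic neurons, including in many Orco-positive basiconic neurons, so the two co-receptor populations overlap. Anti-Ir25a staining or RNA in situ hybridisation in wild-type adults would confirm ongoing expression, while a role in odour responses would need functional testing.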